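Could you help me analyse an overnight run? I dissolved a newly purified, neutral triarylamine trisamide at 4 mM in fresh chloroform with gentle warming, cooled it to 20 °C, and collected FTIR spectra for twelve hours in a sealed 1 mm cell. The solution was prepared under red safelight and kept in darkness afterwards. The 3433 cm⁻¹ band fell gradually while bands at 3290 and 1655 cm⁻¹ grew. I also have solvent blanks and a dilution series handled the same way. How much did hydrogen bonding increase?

Free N–H loss can overstate bonding when light has partly oxidised a triarylamine in a chlorinated solvent, because radical cations and their aggregates also deplete that band. Your neutral compound was handled under red light and then left in darkness, so the usual calculation applies. Solutions at a few millimolar can be metastable and assemble slowly by themselves.

1. Subtract the solvent blank from every spectrum, using a blank recorded at the same temperature and path length.

2. Integrate the free N–H band near 3433 cm⁻¹ to obtain A. Keep the baseline method and integration limits fixed, and avoid including the tail of the bonded band.

3. Find the dilute range in which A/(cℓ) is constant and no bonded band appears. Here c is the total molecular concentration and ℓ is the path length. That constant is ε, the integrated absorptivity of fully dissociated molecules. Because it is expressed per mole of molecules, it already includes all three amides.

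4. Calculate the bonded fraction at each time as α = 1 − A/(cℓε), with c = 0.004 mol/L and ℓ = 0.1 cm.

5. Plot α against time, together with the areas at 3290 and 1655 cm⁻¹. These bands belong to ordinary hydrogen-bonded stacks, so the growth you saw supports the direct reading. If α is still rising at the end, describe the last point as the twelve-hour value, since equilibrium has not been reached.

6. Subtract the first α from the last. Estimate the uncertainty from the spread in ε, the concentration and reasonable changes to the baseline.

7. Report that bonding rose from an estimated X% to Y% over twelve hours at 20 °C, an increase of Y − X percentage points. Include the warming and cooling history and the sample's age at the first spectrum, because these can affect the course of assembly.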